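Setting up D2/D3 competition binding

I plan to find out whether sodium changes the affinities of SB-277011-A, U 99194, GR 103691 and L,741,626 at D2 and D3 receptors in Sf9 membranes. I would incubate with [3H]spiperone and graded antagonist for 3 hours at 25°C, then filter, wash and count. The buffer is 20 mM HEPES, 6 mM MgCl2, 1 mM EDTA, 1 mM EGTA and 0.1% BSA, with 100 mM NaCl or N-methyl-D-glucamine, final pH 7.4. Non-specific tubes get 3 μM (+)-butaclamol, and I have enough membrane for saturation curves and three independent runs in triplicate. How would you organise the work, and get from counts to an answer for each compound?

A wrong answer with clean controls would most plausibly arise when IC50 is converted to Ki. If sodium changes spiperone affinity, a shared Kd would give every competitor a false shift, which butaclamol blanks cannot reveal. Saturation curves in each buffer remove that problem. Ligand depletion could also go unnoticed because spiperone binds so tightly, but it is minor if under 10% of added counts are bound. Roughly 10 fmol of receptor in 1 ml of 0.25 nM radioligand binds at most 4% specifically.

Further back, NMDG could itself shift the baseline. However, once titrated with HCl it closely matches NaCl in ionic strength and chloride, and it is too bulky for the buried sodium pocket. A direct effect large enough to mimic a severalfold shift is unlikely, so it is a suitable reference.

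The design is sound. Prepare membranes and buffer stocks without sodium salts or NaOH. First obtain Kd and Bmax for each receptor in each buffer, using roughly 0.01 to 2 nM spiperone and allowing for depletion at the lowest points. Then run sodium and NMDG competition curves side by side on the same membranes, with about ten to twelve concentrations bracketing each IC50, plus total, non-specific and added-count tubes. Three hours should suffice for equilibration.

Convert counts to dpm, subtract non-specific binding and fit each run separately, checking for Hill slopes near one. Calculate Ki = IC50/(1 + [L]/Kd), using the measured radioligand concentration and the matching Kd. For each compound and receptor, report pKi in sodium minus pKi in NMDG, averaged over the three paired runs with its confidence interval. A positive difference means sodium raises affinity, with 0.3 representing twofold, while a narrow interval around zero means no appreciable effect.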